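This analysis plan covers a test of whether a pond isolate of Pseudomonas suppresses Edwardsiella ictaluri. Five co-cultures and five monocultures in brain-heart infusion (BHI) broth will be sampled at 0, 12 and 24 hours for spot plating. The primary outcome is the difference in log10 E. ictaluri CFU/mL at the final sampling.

All counting plates will contain 100 U/mL bovine liver catalase, added filter-sterilized to BHI agar cooled to 45–50 °C. This restores individual colonies where E. ictaluri might otherwise form patches. On unsupplemented agar, Pseudomonas could also rescue neighbouring cells and disguise suppression. Only separate colonies will enter the analysis. Any selective medium will include catalase and be validated against nonselective catalase agar, because plain BHI is an unreliable reference. Since support is limited to one strain, we will first plate ours with and without the enzyme.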